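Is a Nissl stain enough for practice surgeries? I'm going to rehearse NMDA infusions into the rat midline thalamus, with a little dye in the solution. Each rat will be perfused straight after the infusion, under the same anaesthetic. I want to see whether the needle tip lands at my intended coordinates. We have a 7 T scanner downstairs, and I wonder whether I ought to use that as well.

Your rats are perfused straight after the infusion, and that settles it. Ordinary histology is enough.

Imaging pays off when weeks of work lie between surgery and sectioning. In that case, a T2 scan at one hour identifies failed thalamic infusions before anyone trains those animals, though the bright area is several times larger than the eventual damage. You will have the brain in hand immediately, so there is no later effort for a scan to save.

Stain choice matters when you measure a mature lesion, where cresyl violet outlined at low power gives approximately half the NeuN volume. Experience with both methods varies among labs, so check them in your own hands if you move on to survival experiments. For now you are locating a needle tip, and no mature lesion will have formed.

Section through the target and photograph the dye before staining, in case it washes out. Then stain with cresyl violet, match the end of the track to your atlas, and adjust your coordinates from that.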